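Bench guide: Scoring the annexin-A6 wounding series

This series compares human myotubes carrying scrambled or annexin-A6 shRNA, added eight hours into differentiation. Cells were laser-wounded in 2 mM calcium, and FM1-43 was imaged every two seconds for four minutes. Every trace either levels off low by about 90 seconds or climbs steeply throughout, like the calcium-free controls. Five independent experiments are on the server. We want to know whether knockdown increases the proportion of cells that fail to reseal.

Score these recordings by their dye kinetics as usual. Short movies become inadequate when partial depletion produces slow rises or high plateaus, sometimes in half the cells. That calls for mapping cells on a grid and counting losses an hour later. Here, every trace belongs to one of two distinct groups.

1. Subtract background and process all traces identically, so that intensities are comparable.
2. Set category boundaries from the controls with and without calcium, because they define success and failure on our microscope.
3. Call low plateaus repaired and large continuing rises unrepaired, with sample labels hidden to prevent bias.
4. Divide unrepaired cells by all wounded cells. Compare conditions across the five experiments, since those are the independent replicates.
5. Confirm any difference with a second shRNA to guard against off-target effects. Keep the present transduction schedule, because earlier annexin depletion can stop fusion.
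6. Overlay the curves from each new batch to check that they still separate, since findings vary among laboratories.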